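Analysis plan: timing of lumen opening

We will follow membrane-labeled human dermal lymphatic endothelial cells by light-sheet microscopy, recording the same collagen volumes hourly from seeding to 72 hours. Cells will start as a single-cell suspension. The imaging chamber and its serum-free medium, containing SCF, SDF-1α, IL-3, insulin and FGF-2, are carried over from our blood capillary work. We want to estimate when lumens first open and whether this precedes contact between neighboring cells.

Culture condition. Timing will be estimated in gels that receive the five factors together with 100 µM IBMX and 10 µM each of forskolin, SB239063 and tubacin. The inherited medium alone would supply few events to time, because lymphatic cells in it mainly build cords that seem to come apart. The drugs will enter the chamber immediately after polymerization, and both factors and drugs will be refreshed at 48 hours. We expect open, branched networks between 48 and 72 hours without adding VEGF-C or phorbol ester.

Outcome. At preselected coordinates, we will record first cell contact and the first frame showing a lumen in orthogonal views. Intracellular vacuoles will be logged separately. Endpoint CD31 staining and confocal cross-sections will validate these calls.

Control. Factors-only gels will be filmed from seeding to separate structures that never open from those that open and collapse.

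Limits. The formulation rests chiefly on one laboratory's images and movies, so a pilot will guide sample size. Estimates will describe drug-supported assembly and will not be extended past 72 hours.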